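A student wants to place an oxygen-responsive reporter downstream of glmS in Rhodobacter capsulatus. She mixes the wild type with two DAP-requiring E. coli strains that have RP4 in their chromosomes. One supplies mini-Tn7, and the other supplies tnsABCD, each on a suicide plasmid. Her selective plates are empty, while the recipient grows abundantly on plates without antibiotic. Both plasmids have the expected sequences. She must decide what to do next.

**Question 1. Do the empty plates show that Tn7 cannot work here?**

They do not. In the related R. sphaeroides, this three-strain cross can yield nothing even with sound constructs. Repeating it unchanged may simply produce more empty plates.

**Question 2. What should she change first?**

She should add a DAP-requiring strain carrying the helper pEVS104, which can improve recovery even when donors have RP4. Using washed cultures at OD600 3, she mixes 1 mL recipient, 200 µL transposase donor, and 400 µL each of transposon donor and helper. She pellets them, mates on DAP agar at 30°C for four hours or overnight, and selects without DAP.

**Question 3. What fallback should she start building?**

She should make a recipient that constitutively expresses tnsABCD from a pBBR1 plasmid, because transient expression may be limiting. After mating in the transposon, she confirms the junction by PCR, grows integrants unselected, and patches for plasmid loss. This benefit is known only for R. sphaeroides, so she should compare resistant CFU per viable recipient with and without each change.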